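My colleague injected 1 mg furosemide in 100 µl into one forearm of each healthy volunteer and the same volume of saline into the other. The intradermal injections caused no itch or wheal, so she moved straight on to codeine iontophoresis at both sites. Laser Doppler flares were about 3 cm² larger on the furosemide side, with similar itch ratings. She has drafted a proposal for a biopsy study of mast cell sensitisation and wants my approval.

Approving this would commit volunteers to biopsies for sensitisation that may not exist. Skin can flare on the imager without itch or wheal. Saline at this volume typically yields about 3 cm², and this furosemide dose roughly twice that, so the injection could explain her entire difference.

I would ask her to do the following first.

1. Inject drug and saline on opposite arms without codeine, keeping her original timing.
2. Image about 25 cm² beforehand and each minute for ten minutes, continuing through her codeine readout time.
3. Measure the connected area exceeding each site's baseline mean plus two standard deviations.
4. Calculate, per person, (furosemide with codeine − saline with codeine) − (furosemide alone − saline alone).

A result near zero would leave the proposal without evidence of sensitisation. Even a positive one needs care, since overlapping flares may not simply sum. The alkaline formulation could also contribute, which a pH-matched vehicle would help test.

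Reports on furosemide are limited and inconsistent, so she should measure this background herself instead of subtracting my round figures.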